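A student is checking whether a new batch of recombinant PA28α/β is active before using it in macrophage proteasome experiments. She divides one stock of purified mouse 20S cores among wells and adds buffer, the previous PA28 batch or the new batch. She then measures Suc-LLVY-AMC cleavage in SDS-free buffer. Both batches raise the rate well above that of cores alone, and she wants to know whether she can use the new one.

Use the cleavage rates to assess the new batch, as she planned.

**1. When would this substrate give a misleading answer about PA28?**

Trouble arises when activity from macrophage extracts is used to infer which proteins the cells contain. Their gradient peak may change very little after PA28 loss, and accounts of LMP7 loss conflict for unknown reasons. Such work calls for blots of both proteins. Since laboratories do not all see the same behavior, it also needs a local check with knockouts.

**2. Why is the ordinary interpretation sound here?**

Every well receives the same purified 20S stock. Core number and LMP7 content are fixed, and PA28 is the only ingredient being varied. Free cores respond strongly to it, so the added activity measures the function she cares about.

**3. How should she finish the comparison?**

She should subtract the substrate blank, confirm that PA28 alone gives negligible cleavage, and divide each initial rate by the rate for cores alone. If equal, nonsaturating amounts of the two batches give comparable stimulation, she can use the new one.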